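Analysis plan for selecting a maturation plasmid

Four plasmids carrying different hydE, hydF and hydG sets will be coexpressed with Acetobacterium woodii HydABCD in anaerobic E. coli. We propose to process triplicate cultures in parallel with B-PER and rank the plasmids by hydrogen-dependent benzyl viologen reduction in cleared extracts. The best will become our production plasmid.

Extraction will be validated before any ranking. The Caldanaerobacter homologue is left almost inactive by B-PER, and is some forty or more times as active when sonicated in supplemented buffer. If detergent damage underlies that loss and our enzyme shares the weakness, all four plasmids could look like maturation failures.

One pellet will therefore be divided. One share will receive B-PER. The other will be sonicated (20% amplitude, 5 seconds on, 5 seconds off, 40 minutes elapsed) with lysozyme and DNase I in 50 mM Tris-HCl, pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Nitrogen saturation of buffers and argon flushing of samples will be identical.

Activity will be calculated as the rate with hydrogen minus the rate with nitrogen, divided by milligrams of protein. The pilot will also test fresh dithionite, which has been described as slowing activity loss in single-subunit hydrogenases.

Should B-PER give clearly lower activity, all twelve cultures will be ranked after the full sonication procedure. Otherwise we will rank them in B-PER and confirm the winner's activity after purification.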